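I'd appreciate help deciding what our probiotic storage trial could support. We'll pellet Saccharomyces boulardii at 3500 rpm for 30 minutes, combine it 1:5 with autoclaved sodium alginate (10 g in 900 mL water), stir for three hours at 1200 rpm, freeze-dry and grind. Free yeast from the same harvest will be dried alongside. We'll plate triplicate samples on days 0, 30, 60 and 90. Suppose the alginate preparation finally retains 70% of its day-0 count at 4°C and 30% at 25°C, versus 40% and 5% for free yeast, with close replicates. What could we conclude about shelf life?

Your yeast first experience an ordinary centrifugation, then three hours of stirring in roughly 1% alginate. Shear is worth considering, but these cells are only about five micrometres across and have tough walls. Breaking them normally takes bead milling or high-pressure homogenisation, and the smallest eddies from ordinary stirring at 1200 rpm should be considerably larger than a cell. Any immediate deaths would also precede the day-0 count. To explain your result, stirring would have to remove a large, storage-sensitive fraction, which is unlikely.

During those hours, the cells also have oxygen and little food, so they may adjust their trehalose reserves and stress responses. Freezing, drying and grinding then impose much harsher stresses, and the survivors enter storage. Those steps could leave the two powders with quite different starting counts. Your percentages remain valid measures of storage survival for each complete preparation, but you should report absolute counts too, since better retention need not mean more live cells per gram.

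In storage, the dried cells accumulate oxidative and membrane damage, faster when warm or damp. At plating, they need to separate so that colonies reflect survivors. Because you have not crosslinked the alginate with calcium, it should dissolve with thorough rehydration, and any constant recovery loss cancels against day 0.

You could conclude that the alginate preparation improves 90-day survival at both temperatures, with refrigerated alginate performing best. Losses are about 0.15 versus 0.40 log at 4°C and 0.52 versus 1.30 log at 25°C, giving 1.75-fold and sixfold better retention. Alginate does not replace refrigeration, since its 30% retention at 25°C is below the 40% for refrigerated free yeast. A 90-day shelf life in the tested packaging is supported wherever the final count meets your specified minimum CFU per dose. For the alginate powder, that requires starting at least about 1.4 times above the minimum at 4°C, or 3.3 times at 25°C, plus a margin. A longer claim needs longer storage data.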